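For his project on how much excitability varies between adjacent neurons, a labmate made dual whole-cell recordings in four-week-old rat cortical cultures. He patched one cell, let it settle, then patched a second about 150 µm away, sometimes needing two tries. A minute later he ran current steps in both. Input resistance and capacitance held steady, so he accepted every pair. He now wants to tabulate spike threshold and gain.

These values cannot yet be treated as resting properties, even for the cell that had settled. Landing the second pipette mechanically starts a calcium wave through the culture, whether the tip holds internal or bath solution. A minute or two later, a responding neighbor can have a threshold about 2 mV lower and fire roughly a quarter more. Its input resistance and capacitance stay the same, so his acceptance criteria would pass it.

The essential fix is to leave both cells for 10 minutes after the final seal, and never less than 5, before any current steps or cell-attached spike counts. A missed attempt resets the timer too. He should also use minimal approach pressure and record spontaneous activity before injecting current.

Recovery time is only roughly known, so he should confirm it in pilot pairs. He can measure the recovered first cell, then watch its voltage as the second pipette lands. At 150 µm, a slow depolarization starting about three seconds later marks a likely responder. Retesting those cells separately at 2, 5 and 10 minutes shows when each regains its own baseline.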